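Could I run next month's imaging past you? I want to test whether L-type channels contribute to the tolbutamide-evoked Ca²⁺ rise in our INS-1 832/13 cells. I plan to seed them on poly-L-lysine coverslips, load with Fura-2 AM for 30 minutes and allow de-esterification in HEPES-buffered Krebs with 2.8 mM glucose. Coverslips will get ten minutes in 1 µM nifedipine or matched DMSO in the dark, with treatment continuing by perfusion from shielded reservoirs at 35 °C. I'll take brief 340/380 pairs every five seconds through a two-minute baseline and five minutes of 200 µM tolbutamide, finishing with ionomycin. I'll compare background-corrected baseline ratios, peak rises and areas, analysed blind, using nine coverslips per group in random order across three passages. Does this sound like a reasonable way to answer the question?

Tolbutamide closes ATP-sensitive potassium channels and depolarises these cells, so sensitivity of the resulting calcium rise to nifedipine is a direct test of L-type involvement. Low glucose should keep the baseline fairly quiet while leaving potassium channels open for tolbutamide to close, and 200 µM is an appropriate stimulus.

The most specific concern is light. Fura-2 pharmacology assumes that the drug tolerates ultraviolet excitation, whereas nifedipine absorbs in this region and converts to a largely inactive product. Prolonged illumination of a static bath could therefore relieve the block and suggest that L-type channels contribute little. In this design, however, preincubation is dark, the reservoirs are shielded, and exposures are brief and five seconds apart. Only a small region is illuminated, and perfusion continually replaces the drug there. Some local loss is possible, but it is unlikely to erase a substantial effect, and it would tend to understate inhibition.

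Optical interference and off-target actions are also worth weighing. At 1 µM, nifedipine should absorb negligible light across a shallow chamber, and background correction with a comparison of baseline ratios would help reveal an offset. That concentration should substantially inhibit L-type channels while largely avoiding the potassium channel effects of higher doses. Block may be incomplete, so a residual rise would not establish another entry route, but the question asks only whether L-type channels contribute.

Dye leakage and compartmentalisation can increase at 35 °C, although a seven-minute ratiometric recording with matched vehicle coverslips leaves little room for either to create a treatment difference. Ionomycin confirms that cells with small responses still contain responsive dye, and its position at the end keeps it from disturbing the measurement. Using separate coverslips also avoids incomplete washout and rundown between repeated stimuli.

The remaining risk of a misleading answer appears low, and confidence in the design is fairly high. The imaging should go ahead as planned, with a reduced peak and area under nifedipine read as evidence that L-type channels contribute.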